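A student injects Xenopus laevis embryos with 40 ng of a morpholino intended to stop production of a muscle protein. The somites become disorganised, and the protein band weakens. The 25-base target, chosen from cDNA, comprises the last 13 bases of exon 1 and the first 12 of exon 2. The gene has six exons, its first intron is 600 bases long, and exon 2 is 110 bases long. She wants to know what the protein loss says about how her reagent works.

Start with the molecules that the morpholino meets. Each new transcript exists first as pre-mRNA and then as mature message. Interference at either stage lowers protein, so the blot cannot separate them. An intronless reporter tests only the second stage.

1. **Derive the available matches.** Mature message offers all 25 bases. Pre-mRNA offers runs of 13 and 12, each beside a splice site. These look negligible, but about 12 consecutive bases can be enough to cause retention, presumably by obstructing the splicing machinery. The evidence is narrow and establishes neither a minimum length nor which half acts, so she must test it.

2. **Predict the products.** Suppose primers in exons 1 and 3 give 300 base pairs from normal message. Retention gives 300 + 600 = 900. Loss of exon 2 gives 300 − 110 = 190. Skipping would be the particular concern for a target wholly inside exon 2, even one covering the start codon.

3. **Sample the relevant condition.** She should run this RT-PCR at 40 ng, since that dose produced the defect. Partial interference should leave normal and abnormal bands together. An intronic primer helps if the long product amplifies poorly.

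4. **Exclude other sources.** Genomic DNA and ordinary precursors also contain the intron. The larger band must therefore persist after DNase, disappear without reverse transcriptase and exceed its level in control-injected siblings. Sequencing then establishes its identity and reveals premature stops.

5. **Allow for decay.** Such stops can trigger destruction of the RNA, making the upper band misleadingly faint. She should quantify correctly spliced RNA relative to a reference transcript and calculate loss as 1 − (injected ratio ÷ control ratio).

6. **Connect the knockdown to the somites.** Because an oligo can disturb other genes, she should reproduce the defect with a non-overlapping morpholino and examine splicing of close paralogues.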